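A chemist linking two stereochemically pure amino esters through a sulfamide would naturally assume that the product is equally pure. Prolonged heating with base can nevertheless give mixed stereoisomers, probably by briefly removing protons from the stereocentres. Conditions act on every susceptible part of a molecule, whatever their intended purpose.

**Worked case**

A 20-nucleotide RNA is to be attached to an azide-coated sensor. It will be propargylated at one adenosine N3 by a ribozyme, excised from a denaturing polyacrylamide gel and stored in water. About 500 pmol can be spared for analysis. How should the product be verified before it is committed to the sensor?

An activated molecule will again be exposed to conditions assumed to leave it alone, and may emerge as something else. The alkylated ring is the counterpart of the stereocentre, and the gel workup that of the hot base. A test for the simple adduct alone would condemn good material. Whereas the chemist needs a gentler route, however, this product stays useful and need only be recognised.

Measure intact masses of unmodified, crude and purified RNA. Expect +38.02 Da directly after the reaction and +28.03 Da after the gel. The inferred pathway passes through a ring-opened formamide at +56.03 Da and continues, by deformylation, to an aminoimidazole. Verify its alkyne by a small copper-catalysed click with biotin azide and a gel shift. If doubt remains, digest to nucleosides and extract m/z 296.13 by positive-mode LC-MS, since detection at 260 nm easily misses this product.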